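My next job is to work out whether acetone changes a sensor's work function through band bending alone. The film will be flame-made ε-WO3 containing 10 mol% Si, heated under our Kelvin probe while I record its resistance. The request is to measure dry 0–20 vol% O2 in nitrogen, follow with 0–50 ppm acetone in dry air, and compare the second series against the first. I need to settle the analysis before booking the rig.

When would I distrust an oxygen reference? On undoped, flame-made γ-WO3, the dry oxygen series relates resistance to work function non-monotonically, leaving no line to compare anything with. My film, though, is the silicon-stabilized ε phase, which gives a usable oxygen line. The requested comparison is the right one.

I'll collect settled readings down the oxygen range and back up, which also shows the retrace, and reference everything to dry synthetic air. Fitting ln(R/R_air) = Δφ/(mkT) to those points gives the oxygen value of m. For each acetone level, I'll then calculate mkT ln(R/R_air), the work function shift expected from band bending, and subtract it from the measured shift. A remainder beyond the uncertainty points to another contribution, such as electron affinity or the bulk Fermi position.

On this material acetone gives a steep, scattered plot, with φ nearly stalling while resistance continues to drop. That departure is what the comparison should reveal, and it gives me no reason to discard the reference. I'll book the rig and use the oxygen line as requested.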